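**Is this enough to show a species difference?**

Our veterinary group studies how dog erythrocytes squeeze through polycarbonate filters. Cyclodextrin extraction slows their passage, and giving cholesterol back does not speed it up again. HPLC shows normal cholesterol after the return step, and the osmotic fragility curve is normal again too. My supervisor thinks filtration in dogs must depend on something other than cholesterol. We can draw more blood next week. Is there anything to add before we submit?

**Accepted answer:** Add live imaging, because neither result tells you where the cholesterol went. Human red cells can regain their content and osmotic resistance while cholesterol-rich patches along the rim stay absent and filtration stays poor. The evidence is limited and may not transfer to dogs, so first check that untreated canine cells have rim patches and that extraction removes them.

Use fresh blood, since refrigeration removes patches. Incubate each dog's untreated, extracted and reloaded cells with 0.55 µM mCherry-D4, a cholesterol probe, for 25 minutes at 20 °C. Wash gently, allow four minutes of attachment to poly-L-lysine and four of spreading, then take confocal images immediately. Count edge and central patches on each cell face, and verify their locations in unspread cells.

Reloading has succeeded only when HPLC content, patch number and the proportion at the edge all lie within limits preset from untreated replicates. If the edges remain bare, report that you restored the amount without restoring its organization. That outcome cannot show that canine filtration is independent of cholesterol.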